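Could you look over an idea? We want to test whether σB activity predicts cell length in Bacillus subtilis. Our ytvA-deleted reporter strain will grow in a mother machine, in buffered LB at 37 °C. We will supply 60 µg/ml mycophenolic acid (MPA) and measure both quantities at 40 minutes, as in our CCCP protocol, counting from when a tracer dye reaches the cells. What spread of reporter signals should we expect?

Most people would ask whether the drug will still be in the tubing, but counting from the dye's arrival takes care of that.

Look instead at where the 40 minutes comes from: it belongs to another compound. A measurement timed for a quick process catches a gradual one before there is much to see. Morpholinos, which make cells skip a piece of RNA, can look useless in lab-grown retina when tested on the schedule for flat cultures. Their effect builds for weeks, possibly in part because they enter slowly.

Your MPA-treated cells will be caught just as early. Expect signals bunched near baseline, with too little induction to relate to length. You could dismiss a real relationship without ever having tested it.

These two energy stressors differ about tenfold in speed. CCCP at 40 µM reaches half-maximal fluorescence in about 20 minutes and acts transiently. Your MPA dose takes about 190 minutes, and the signal then persists. The delay probably arises because MPA works through guanine nucleotide depletion, while CCCP blocks ATP production directly.

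Record a pilot every 10 minutes for 10 hours or more, and find where the mean stays above roughly nine-tenths of its rise. Six to eight hours is a reasonable estimate. Measure length there, average four to six plateau frames per lineage, and subtract each lineage's pre-stress fluorescence.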